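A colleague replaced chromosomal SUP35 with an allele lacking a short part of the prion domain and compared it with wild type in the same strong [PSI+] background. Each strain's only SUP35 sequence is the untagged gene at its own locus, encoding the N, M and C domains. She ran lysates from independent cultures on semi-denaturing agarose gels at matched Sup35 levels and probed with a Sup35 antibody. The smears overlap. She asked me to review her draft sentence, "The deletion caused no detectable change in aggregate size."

Her reading is sound. Overlapping smears can mislead when cells also express a tagged prion-domain fragment, because that fragment joins the aggregates and can erase a mutation's effect. Her cells make Sup35 only from the native locus, and the antibody meets it after extraction. She has already made the direct comparison, so there is no tracer to validate and no reason to build more strains.

I would finish the analysis in the ordinary way.

1. Choose unsaturated exposures in which wild type and mutant were run on the same gel. Migration varies between agarose gels, so each comparison should stay within one blot.

2. Subtract background and plot signal against distance from the well for every lane. Scale each profile to its total polymer signal so that a darker lane does not look like a broader distribution.

3. Summarise each smear by the same measure, such as its median migration distance. Compare the difference between strains with the variation among independent cultures of one strain.

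4. Show a representative blot with its profiles and the control establishing matched Sup35 levels. Give the antibody, prion variant and strain background in the legend.

5. Keep the sentence as drafted if the profiles bear out the visible overlap. The word "detectable" properly allows for a shift below the gel's resolution.

If she later wants to claim that fragmentation is also normal, an independent assay would be appropriate. She could deplete seeds in these same strains with 3 mM guanidine hydrochloride for about 12 hours, stop before curing, wash out the drug and count seeds during recovery. Her present statement concerns aggregate size, which her experiment measures directly, and I recommend that she go ahead with it.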